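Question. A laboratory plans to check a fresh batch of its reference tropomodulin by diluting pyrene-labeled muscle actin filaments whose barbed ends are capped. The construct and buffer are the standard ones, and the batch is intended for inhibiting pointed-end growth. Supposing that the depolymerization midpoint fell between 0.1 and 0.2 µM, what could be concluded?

Model answer. Activity against one direction of a reaction is being used to vouch for activity against the other. This can mislead, because preventing departure and preventing arrival are distinct abilities. Some small pointed-end cappers, for unknown reasons, stop growth at a hundredth or less of the concentration that slows shrinkage, so depolymerization badly understates their potency.

That error requires a protein whose two midpoints differ. Here the protein is tropomodulin, under standard conditions, and it is known to inhibit both processes half-maximally at about 0.1 to 0.2 µM. The assay is only checking that a familiar protein has been prepared properly.

The laboratory could conclude that the batch has normal activity, and expect half-maximal inhibition of growth in the same range. It should record the midpoint, fitted from rates normalized to a tropomodulin-free control, and use the batch at its usual working concentration.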